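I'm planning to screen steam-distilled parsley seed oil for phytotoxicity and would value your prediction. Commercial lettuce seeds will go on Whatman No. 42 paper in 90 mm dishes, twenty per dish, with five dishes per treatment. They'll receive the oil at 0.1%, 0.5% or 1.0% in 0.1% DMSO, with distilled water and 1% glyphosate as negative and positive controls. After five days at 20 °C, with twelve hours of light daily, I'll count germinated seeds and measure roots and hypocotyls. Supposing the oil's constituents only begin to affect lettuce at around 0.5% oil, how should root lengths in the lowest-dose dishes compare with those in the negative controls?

Lettuce seeds on wet paper take up the test solution, germinate within a day or two at 20 °C, and then extend their roots in direct contact with it. Root length at five days therefore reflects everything in that solution, and it usually responds at lower doses than germination does. Your lowest-dose dishes differ from the water controls in two ways, since they contain both 0.1% oil and 0.1% DMSO.

On your supposition, the oil is at a fifth of the concentration where effects begin, so it should do nothing measurable. That leaves me wondering about the DMSO, which the water controls lack. At 0.1% it is about 14 mM, giving an osmotic potential of roughly −0.03 MPa, too slight to hold back lettuce roots appreciably. DMSO can stunt seedlings, but that generally takes concentrations approaching 1% or more, around ten times yours. I wouldn't expect it to show against the ordinary variation between dishes.

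So the roots at 0.1% oil should be about as long as those in distilled water, probably a few centimetres in both, with similar germination and hypocotyl lengths. Taking each dish as a replicate, the two sets of five means should overlap. Any shortening from the oil should begin around 0.5% and be clearer at 1.0%, while the glyphosate roots should be severely stunted.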